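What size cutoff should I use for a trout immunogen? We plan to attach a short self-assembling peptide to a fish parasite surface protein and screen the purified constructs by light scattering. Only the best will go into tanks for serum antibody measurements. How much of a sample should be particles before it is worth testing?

Don't set a cutoff. One viral receptor-binding domain with a β-annulus peptide attached reads as mostly monomer, yet raises far better antibodies in mice than the domain alone. A particle screen would discard it. Neither that gain nor this way of choosing is established in trout, so measure the response directly.

Take your clean, soluble, properly folded constructs forward after affinity purification, without collecting just the monomer peak. Include unfused protein with matching boundaries, tags, purification, endotoxin, dose and adjuvant. Compare titers after priming and boosting, then verify any winner using a new batch.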